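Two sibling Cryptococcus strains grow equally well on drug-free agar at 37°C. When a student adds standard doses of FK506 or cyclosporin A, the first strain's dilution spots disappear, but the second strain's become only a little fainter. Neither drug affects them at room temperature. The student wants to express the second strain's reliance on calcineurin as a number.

Let D be the growth lost without calcineurin, and f the fraction of that loss a drug achieves. Barring off-target toxicity, the observed loss is fD, which cannot exceed D. Each drug's f depends on the strain, so both can be small here despite different binding partners and a sensitive sibling. Measure D directly by comparing independent catalytic-subunit deletions with their untreated parent, expecting a larger loss. No general value of f is known. Repeat in shaken liquid, where growth retained on agar may disappear and reveal a larger D.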